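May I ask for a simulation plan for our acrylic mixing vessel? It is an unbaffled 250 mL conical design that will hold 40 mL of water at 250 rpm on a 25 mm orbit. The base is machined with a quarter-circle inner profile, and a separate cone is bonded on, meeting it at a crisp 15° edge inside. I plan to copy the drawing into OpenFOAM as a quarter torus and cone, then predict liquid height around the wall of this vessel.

Your planned geometry is the right one. A quarter torus under a cone causes trouble when it stands in for smoothly curved glass, because it adds an edge that isn't there. In OpenFOAM models of a smooth 250 mL flask at your fill and shaking, that invented edge lowers crest and tail by about 15 mm at most and adds a false shoulder. Such flasks need a tangent junction. Your bonded vessel really has the edge, however, so rounding it off would describe a different container.

Set up the calculation as follows.

1. Copy the inner dimensions from the drawing. End the base arc at 90°, where its height equals the corner radius and the vessel is widest. Start the cone at that point, leaning inward by 15°.

2. Generate the mesh with the edge preserved and a first wall layer 140 µm thick. This is a practical resolution for the bulk liquid, though water's thin wall film generally won't appear.

3. Initialise a volume-of-fluid case with 40 mL of water under air, with gravity acting downward.

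4. Add the shaker as a rotating horizontal acceleration, (2πn)²d₀/2. Here n is the shaking frequency, 250/60 per second, and d₀ is the 0.025 m orbit diameter. The resulting vector has a magnitude near 8.6 m/s² and turns once every 0.24 s.

5. Choose k-ω SST for turbulence. In shake flask simulations it agrees with measured power input, which a laminar treatment can underestimate by half.

6. Once the wave repeats from orbit to orbit, extract the height where liquid fraction passes through 0.5 at each angle. Begin 50 µm from the wall and step inward by 200 µm until you reach 1050 µm.

7. Treat any trace with practically the same height all round as film, and take the bulk outline from further inside.

Keep the corner as it is built, and run the case from your drawing.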